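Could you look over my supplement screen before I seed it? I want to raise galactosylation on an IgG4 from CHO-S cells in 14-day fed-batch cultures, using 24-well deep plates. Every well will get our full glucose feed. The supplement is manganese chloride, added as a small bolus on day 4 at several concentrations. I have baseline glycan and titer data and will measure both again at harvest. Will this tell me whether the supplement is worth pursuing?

Go ahead with the boluses and leave the glucose feed as it is. This design can mislead when the additive is a sugar precursor, such as galactose or L-fucose. Those can look inactive on top of full glucose yet work when they replace a substantial share of it, so a negative result calls for retesting them that way. Your additive is manganese, a galactosyltransferase cofactor that acts at trace concentrations. It supplies no sugar, so there is nothing for it to replace.

1. Look up how much manganese your medium and feeds already contain, so that you know the baseline.
2. Prepare a sterile stock and dilute it to cover a broad range, for example 0.1, 0.4, 1.6, 6.4 and 25.6 µM added manganese in the culture.
3. Add equal volumes on day 4, giving the controls water alone. Use at least three wells per level, spread across the plate.
4. Feed all wells normally, and follow glucose, growth and viability.
5. At harvest, compare galactosylation and titer with the controls, and inspect the other glycans for unwanted changes.
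6. Pick the lowest concentration that gives a worthwhile increase at acceptable titer. Confirm it with your production line in pH-controlled bioreactors, since the size of the effect may differ from that in plates.

If the response is flat and the cultures are healthy, accept the ordinary reading that extra manganese does not help over this range in this process.

Should you later screen galactose itself, dose it as a fraction of the total sugar at each feed. Reports on that practice are mixed, and they leave open whether ratio, dose or timing is responsible, so check it against the same galactose additions with glucose unchanged. Your present plate needs no such comparison.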